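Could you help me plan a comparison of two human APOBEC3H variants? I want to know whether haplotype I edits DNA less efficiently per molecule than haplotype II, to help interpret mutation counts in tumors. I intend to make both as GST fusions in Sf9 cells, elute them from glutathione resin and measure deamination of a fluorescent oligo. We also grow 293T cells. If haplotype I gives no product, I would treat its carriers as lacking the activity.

Do not classify carriers from that eluate. GST-tagged haplotype I from Sf9 cells edits DNA on the resin but has no detectable activity once eluted, so your plan would score a working enzyme as dead. It is not settled whether the haplotype II fusion suffers the same loss.

1. For the comparison, express both haplotypes with Strep-Flag tags in your 293T cells. Elute from Strep-Tactin resin with 2.5 mM desthiobiotin. Both come off active.
2. Concentrate haplotype I, which accumulates to lower levels in these cells, and match the two on a stained gel. With this material, expect similar activity at equal amounts.
3. If you also make the Sf9 fusions, assay them on washed beads immediately, because bound haplotype I loses activity in the refrigerator. Use a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Read this as evidence of activity, without taking it for the native rate.
4. Supply 100 nM fluorescent single-stranded DNA with its lone cytosine directly after thymine, and allow two hours. A reasonable first setup is 18 µL of sample and 2 µL of 1 µM DNA at 37°C.
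5. Cleave edited molecules with uracil DNA glycosylase followed by mild alkali, and measure the shorter product on a denaturing gel. Carry the inactive E56A mutant through to catch contaminating activity, and a uracil-containing oligo to prove the cleavage steps.
6. Before using any Sf9 eluate, elute half of a fresh batch and test it simultaneously with the remaining beads, at matched enzyme amounts in the step 3 buffer. Raise recovery first if the eluate is sparse. Use it under those conditions if it works, and keep to beads if only they work. Two blanks call for checking buffer, preparation and detection.

Base your tumor analysis on the matched 293T proteins, and start those constructs now.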